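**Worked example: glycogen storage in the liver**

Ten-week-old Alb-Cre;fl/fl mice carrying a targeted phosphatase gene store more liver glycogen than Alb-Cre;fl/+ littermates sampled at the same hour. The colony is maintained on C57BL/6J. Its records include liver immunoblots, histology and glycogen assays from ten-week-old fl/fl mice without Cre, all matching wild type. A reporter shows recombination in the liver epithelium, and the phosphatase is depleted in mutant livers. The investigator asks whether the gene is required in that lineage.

Before assigning a defect to a tissue, consider whether the engineered allele works when left unrecombined. Occasionally loxP insertions leave a gene almost inactive throughout the animal, despite intronic placement, removal of the selection cassette and unremarkable qPCR. Cre;fl/fl animals then differ from Cre;fl/+ animals regardless of where Cre acts. This possibility stays open whenever protein and phenotype have not been examined in Cre-negative homozygotes.

Here the colony records settle the matter. Those homozygotes have normal protein, anatomy and glycogen in the same organ, at the same age and on the same background. The excess glycogen therefore depends on Cre, and no further validation cross is needed.

Analyze the experiment in the standard way. Use Cre;fl/+ littermates as controls, since they account for the driver. Treat each mouse as one replicate, allow for sex and litter, and report the difference in glycogen per gram of liver with its confidence interval. Together with the reporter pattern and protein loss, the result supports a requirement for the phosphatase in the recombined liver lineage.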